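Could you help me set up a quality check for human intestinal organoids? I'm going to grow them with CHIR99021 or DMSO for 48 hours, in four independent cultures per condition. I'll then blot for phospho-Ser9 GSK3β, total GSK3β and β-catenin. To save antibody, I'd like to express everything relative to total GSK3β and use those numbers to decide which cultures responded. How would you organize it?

Budget for a separate loading control, because you can't assume GSK3β will stay level. In embryonic goose skin, this drug lowers its total signal for days before it recovers or overshoots. A fall is not established in cultured mammalian cells or at 48 hours, so find out what your organoids do.

First, run all the drug and DMSO replicates at your intended concentration. Normalize each target to β-actin, and verify actin with a total-protein stain.

Second, compare total GSK3β between conditions. Were it to halve, everything divided by it would double with no real increase. If it is steady, your phospho/total ratio does track the phospho band under these conditions. Show both bands in either case, and keep Ser9 out of the pass decision, since the drug acts without it.

Third, try β-catenin accumulation as the response marker, checking that it exceeds the variation among DMSO cultures. If that is inconclusive, LEF1 and c-Myc are worth testing in your system.

Count cultures as responders on the downstream proteins, with no requirement for equal or reduced GSK3β.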